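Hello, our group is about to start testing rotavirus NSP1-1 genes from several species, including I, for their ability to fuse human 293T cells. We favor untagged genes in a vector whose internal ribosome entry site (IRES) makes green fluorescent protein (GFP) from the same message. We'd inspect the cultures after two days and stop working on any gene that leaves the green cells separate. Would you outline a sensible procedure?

Keep the vector and trust its clear positives, but change your stopping rule. Two species I NSP1-1 proteins fuse 293T cells weakly at 18 hours on their own, while their IRES-GFP versions leave cells green and unfused at about 48 hours. The explanation could lie in either the vector or the clock.

For each negative, build the untagged gene alone in the same backbone. Transfect both versions side by side, using 0.1 µg DNA, LyoVec and about 2 × 10^5 cells per well in 24-well plates. Add wells of empty vector, GFP plasmid and a known fusion protein. Stain nuclei and F-actin in one set at 18 hours and another at 48. Postpone any tagging.

A failed fusion control means fixing the assay before judging negatives. Otherwise, count fusion in either version as activity, and continue with the format and time that show it, keeping GFP if all work. When both versions stay blank, try monkey Cos7 cells and check expression before you retire the gene.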